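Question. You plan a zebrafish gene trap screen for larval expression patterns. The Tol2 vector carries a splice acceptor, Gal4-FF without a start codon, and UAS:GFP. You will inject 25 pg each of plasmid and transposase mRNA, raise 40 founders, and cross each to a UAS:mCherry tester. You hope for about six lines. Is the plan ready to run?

Model answer. Enhancer traps might pass for gene traps, but the tester cross deals with that, since they light only the vector's own reporter.

The weak point is that a deliberately softened component must give a visible signal in a design that supplies very little of it. Wherever detection requires a minimum signal, a part that works well when plentiful may fall short when scarce and encumbered. The yield can then collapse, because events that occur go unseen.

Here the softened part is Gal4-FF. Lacking a start codon, it is made only at the trapped gene's level, with a piece of another protein attached. That is probably why it performs so poorly in such traps, although the evidence comes from one backbone. All 40 founders could be raised and crossed without giving a line.

The plan is therefore not ready. Gal4-VP16 should be the default, since the toxicity seen when it is overexpressed is not evident even in bright trap lines. If Gal4-FF is still wanted, inject both versions side by side at the planned dose, each with and without transposase, and image at three days with identical settings. Embryos without transposase should be dark. With it, nearly all should have fluorescent cells, and 20–30% should show bright or widespread expression. Reject a visibly dimmer vector before raising any fish. Forty founders chosen from the brightest Gal4-VP16 embryos should give about the six lines wanted.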